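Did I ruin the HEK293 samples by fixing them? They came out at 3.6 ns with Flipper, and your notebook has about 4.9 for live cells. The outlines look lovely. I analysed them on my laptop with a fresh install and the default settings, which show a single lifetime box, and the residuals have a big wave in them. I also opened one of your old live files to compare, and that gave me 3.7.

No, your samples are very probably fine. My old live file reads 3.7 ns on your laptop too, which points to the analysis. The single lifetime box and wavy residuals suggest you're fitting one exponential. Flipper needs two, and we normally report the longer lifetime, whereas a single fit blends them and comes out low.

1. Reopen my live file and set the number of components to two, leaving both lifetimes free.
2. Choose reconvolution with a measured or software-estimated instrument response, and check that the repetition rate matches the acquisition.
3. Select the membrane outlines and pool at least 10,000 photons per decay. The wave should disappear, with reduced chi-squared near 1.
4. Read the longer lifetime, whichever number the software gives that component. It should be close to 4.9 ns.
5. Apply the same settings to your fixed samples, and save them as a preset.

If my file still reads low, check that you aren't looking at the average lifetime, then copy the fit window, background and instrument response settings from the lab computer.

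Fixation can shift Flipper's lifetime, so yours may not land exactly on 4.9, and you should compare treatments with controls fixed the same way. There's no need to reimage for this, as the raw files can simply be refitted.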